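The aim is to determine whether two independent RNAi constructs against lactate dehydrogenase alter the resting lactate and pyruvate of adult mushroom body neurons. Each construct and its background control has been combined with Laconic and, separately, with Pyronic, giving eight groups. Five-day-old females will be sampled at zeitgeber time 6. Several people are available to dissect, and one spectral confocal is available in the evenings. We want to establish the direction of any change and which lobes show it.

**Design.** All groups will be fixed at the sampling time and imaged afterward. Live acquisition might seem obligatory for soluble metabolites, but it would prevent simultaneous collection, and both sensors still report relative resting differences after brief cold fixation.

**Pilot.** Fresh Laconic brains will be bathed in PBS with or without 40 mM lactate and then prepared as below. We will proceed only if lactate lowers the ratio, since an absent genotype effect would otherwise be uninterpretable. The shift and the variation among brains will guide sample size, allowing for a smaller genetic effect.

**Preparation.** Each dissector will handle all groups, working in PBS with a brief, standardized interval before fixation. Every brain will spend 40 minutes in ice-cold 4% paraformaldehyde, be rinsed, and be mounted unstained in the same medium. Slides carried over to the next day will stay at 4°C in darkness, together with pilot-style controls to test stability.

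**Measurement.** We will excite the donor at 458 nm, acquire both emissions under constant settings, and subtract background through linear unmixing. R = YFP/CFP will be calculated for γ and α lobes individually, because a whole-structure average could conceal a localized change. Hemispheres will be averaged to give one value per compartment per brain, and each construct will be compared with its own control.

**Interpretation.** For either sensor, R falls as its metabolite rises. We predict increased Laconic R and decreased Pyronic R in the Ldh-rich γ lobes. This would indicate less lactate and more pyruvate, consistent with Ldh sustaining a resting lactate pool. The α lobes contain little enzyme and should be unaffected. Opposing sensor shifts would weigh against a preparation artifact, whereas parallel shifts or an α lobe change will prompt a search for one.

**Limits.** Support for this procedure is narrow, and how much fixation compresses the response is unknown. We will not infer concentrations or flux.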